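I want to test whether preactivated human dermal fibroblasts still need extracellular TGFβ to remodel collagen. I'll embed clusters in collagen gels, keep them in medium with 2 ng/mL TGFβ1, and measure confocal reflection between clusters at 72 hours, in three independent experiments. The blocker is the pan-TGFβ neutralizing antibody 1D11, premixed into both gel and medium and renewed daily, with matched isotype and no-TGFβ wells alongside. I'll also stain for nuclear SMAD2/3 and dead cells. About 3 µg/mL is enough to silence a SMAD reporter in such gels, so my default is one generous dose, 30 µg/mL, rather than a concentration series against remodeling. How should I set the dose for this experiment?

The question is whether remodeling needs extracellular TGFβ, so the dose must block signaling thoroughly without altering the gel or cells by another route.

The first consideration is capacity. At about 150 kDa, 30 µg/mL of antibody is 200 nM, while 2 ng/mL of the 25 kDa TGFβ1 dimer is 80 pM. That is a 2,500-fold molar excess and ten times the dose that silences the reporter in such gels, leaving ample room for TGFβ from the cells or any serum. Premixing removes the delay of diffusion into the gel, and daily renewal counters depletion. An antibody can also hold ligand as a reservoir, but at this excess, released ligand should mostly be recaptured.

Preactivated fibroblasts may activate latent TGFβ at their own surfaces, where an antibody competes less well, especially inside clusters. Continued remodeling could then reflect incomplete blockade. The planned nuclear SMAD2/3 stain tests for that in the relevant cells.

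Next come the antibody's other effects. It is present while collagen polymerizes, and added protein or stock buffer could change fibril structure and hence reflection. However, 30 µg/mL is only about 1 to 3% of the collagen mass in a typical gel, and the matched isotype carries the same protein load through polymerization. It likewise controls for general IgG and Fc effects. Immune complexes are limited by nanogram quantities of ligand, far too little to rival the reflection from collagen. Cell killing, which could mimic inhibited remodeling, would appear in the dead-cell stain. Finally, 1D11 neutralizes all three isoforms, including those the cells make. That suits the question, and the no-TGFβ wells help separate loss of the supplement from loss of endogenous ligand.

A concentration series would measure potency, but its partly blocking doses would add little to a test of necessity. With nuclear SMAD2/3 suppressed and viability preserved, reduced remodeling relative to isotype would support a continuing requirement, while unchanged remodeling would support independence over these 72 hours.

The experiment should go ahead as planned, with the single dose of 30 µg/mL.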